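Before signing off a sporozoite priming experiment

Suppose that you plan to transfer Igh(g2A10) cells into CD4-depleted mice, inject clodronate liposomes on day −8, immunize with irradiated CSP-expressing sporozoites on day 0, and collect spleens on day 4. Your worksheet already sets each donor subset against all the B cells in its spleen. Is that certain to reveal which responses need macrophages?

No, but it is a workable way to find which subsets fall further than the pool. With this protocol, splenic B cells overall can drop sharply, and only plasmablasts show an additional drop among the donor subsets.

1. Obtain bead counts of lymphocytes and B cells from treated and empty-liposome mice, and report them. The outcome varies by laboratory, and ratios alone would conceal it.
2. Where totals are reduced, use 100 × subset count ÷ that spleen's B cell count, because raw numbers may overstate the priming defect.
3. Follow reduced totals with 3–4 unimmunized recipients per treatment, identically timed and carrying readily countable donor cells. Comparable donor frequencies back your calculation. Unaffected donor numbers favour absolute counts, since dividing could then mask a real defect.
4. Calculate each subset's share of donor cells, because selective defects alter the mixture.
5. Attribute deficits to clodronate treatment, since effects beyond macrophage removal remain possible.

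Keep the worksheet, add these checks, and go ahead with the experiment.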